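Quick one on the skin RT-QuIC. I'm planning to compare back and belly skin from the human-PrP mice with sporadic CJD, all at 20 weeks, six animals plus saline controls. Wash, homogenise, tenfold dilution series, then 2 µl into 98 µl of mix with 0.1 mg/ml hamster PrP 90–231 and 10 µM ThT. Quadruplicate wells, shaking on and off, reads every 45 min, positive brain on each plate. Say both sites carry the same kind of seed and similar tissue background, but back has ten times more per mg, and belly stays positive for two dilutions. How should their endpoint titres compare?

Back should titre about tenfold higher, or one log10 more seeding units per mg. If belly stays positive for two dilutions, back should stay positive for three. For example, if belly's last positive is 10⁻³, expect back's at 10⁻⁴.

Endpoint dilution finds the point at which a 2 µl aliquot no longer reliably contains enough seed to start a reaction. With ten times more to begin with, back reaches that point one tenfold step later. Similar tissue background means that any inhibition should be comparable at matched dilutions, and it fades as you dilute.

I did wonder about putting human prions onto hamster substrate, since inefficient seeding could hide small amounts. But hamster 90–231 is readily seeded by sporadic CJD prions, and both sites carry the same seed, so any loss of efficiency would lower both titres by the same factor and leave the ratio intact. It would only spoil the comparison if belly fell below detection, and yours is positive over two dilutions.

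With quadruplicates and tenfold steps, each estimate will wobble by roughly a third to half a log, so an individual mouse may show a tie or a two-step gap. Calculate SD50 per mg by Spearman–Kärber for each sample, then take back minus belly on the log scale within each mouse. The six differences should average close to 1.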